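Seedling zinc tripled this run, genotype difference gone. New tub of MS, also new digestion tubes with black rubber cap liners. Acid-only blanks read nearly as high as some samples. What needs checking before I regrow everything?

Check the cap liners first. Black rubber is commonly made with zinc oxide, which acid readily leaches. Your acid-only blanks never touched the MS, so the new tub can't explain them, and a large, variable zinc background could easily bury a genotype difference.

Run three or four blanks each through the full digestion in new tubes with the rubber-lined caps, new tubes with all-plastic or PTFE-lined caps, and your old tubes if any remain. Also measure the same acid and water diluted straight into clean polypropylene. If only the rubber-capped tubes are high, you have your answer. If both sets of new tubes are high, the tubes themselves are contributing. If the undigested acid is high too, try fresh acid and water, and ask the operator to check the instrument blank and carryover.

If it is the liners, replace them, because washing won't reliably stop rubber leaching. Use unlined polypropylene or PTFE-lined caps, soak tubes and caps overnight in about 10% nitric acid, and rinse well with ultrapure water. Keep gloves off the inner surfaces, since they can shed zinc too. Before committing samples, confirm that blanks are below about a tenth of your lowest expected sample and that a plant reference material reads correctly.

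You may not need to regrow if you have spare dried tissue to digest cleanly. Rerunning the existing digests won't help, as the zinc is already in them, and I wouldn't trust blank subtraction because leaching varies from cap to cap. Other elements from this run may still be usable if their blanks are clean.

I'd only suspect the MS if seedling zinc stays high, or the genotype difference is still missing, once the blanks are low. In that case, check that the formulation matches, including any citrate, a chelator that premixes can contain and that may affect zinc differently between genotypes. Then measure medium made from each tub or, since metal analysis won't reveal citrate, grow both genotypes on each before repeating the whole experiment.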